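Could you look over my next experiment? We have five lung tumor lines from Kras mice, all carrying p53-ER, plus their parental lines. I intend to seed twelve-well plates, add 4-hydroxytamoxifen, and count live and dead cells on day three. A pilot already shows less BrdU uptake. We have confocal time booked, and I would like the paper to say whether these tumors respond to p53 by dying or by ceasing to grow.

Keep those plates as a comparison, but base your answer on colonies grown inside Matrigel. Plastic detects arrest well, yet it can entirely miss p53-driven apoptosis that occurs in gels and tumors. Your present design could give you a convincing but misleading "arrest only."

On day zero, seed roughly 5,000 cells per coverslip chamber in three parts cold Matrigel to two parts medium. Warm to 37°C until set, then feed.

On day two, begin daily 100 nM 4-hydroxytamoxifen or vehicle in both formats. Treat the parental lines too, to exclude toxicity.

On day five, add calcein AM and ethidium homodimer directly to the gels and plates. Collect stacks and divide dead cells by all cells counted. Use sister wells for cleaved caspase-3 and BrdU.

Claim apoptosis only where death and caspase staining both rise over the matching vehicle, and not solely in large colony cores. Expect arrest as well.

The format effect rests on one mouse model, and not every lab sees it. Test it across your five lines, and seek confirmation from tumor TUNEL and Ki67.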